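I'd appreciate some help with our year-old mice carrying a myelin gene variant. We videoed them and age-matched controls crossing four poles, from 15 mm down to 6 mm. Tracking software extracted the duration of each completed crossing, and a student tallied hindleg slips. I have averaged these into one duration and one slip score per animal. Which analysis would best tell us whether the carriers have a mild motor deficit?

Those averages could miss it, because a mouse that cannot stay upright may shuffle across on its belly without losing time.

1. Reopen all videos under coded names, including unfinished crossings.
2. Record each as walking (belly raised, paws on top), crawling or failure.
3. Calculate walks divided by attempts for each animal and pole.
4. Compare genotypes on that proportion, then duration and slips, pole by pole. Differences may be confined to the middle sizes or the smallest.

Experience varies between laboratories, so test on a single pole whether crawling actually costs your mice time.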